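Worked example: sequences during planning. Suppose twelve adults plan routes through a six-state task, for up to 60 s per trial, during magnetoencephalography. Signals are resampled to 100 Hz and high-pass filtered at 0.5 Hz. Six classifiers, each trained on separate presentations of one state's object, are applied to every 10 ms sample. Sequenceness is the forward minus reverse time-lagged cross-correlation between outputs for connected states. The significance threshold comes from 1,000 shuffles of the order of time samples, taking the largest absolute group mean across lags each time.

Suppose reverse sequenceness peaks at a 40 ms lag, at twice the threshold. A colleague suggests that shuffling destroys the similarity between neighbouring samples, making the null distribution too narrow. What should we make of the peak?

I'll start with what each step does besides its intended job. Resampling involves low-pass filtering, which smooths neighbouring samples. The 0.5 Hz high-pass removes drift but leaves alpha and other rhythms intact. The classifiers all mix the same sensors, so their outputs inherit that smoothness and rhythmicity. Shuffling removes sequences, but it also turns these outputs into white noise.

How much does that matter? Smooth signals contain fewer independent observations, so their chance correlations are larger. Subtracting reverse from forward cancels symmetric structure on average, but only part of the sampling noise. For adjacent-sample correlations of 0.8 to 0.9, I roughly estimate a true null spread 1.5 times wider at 40 ms, and two to three times wider at long lags. Since the threshold takes the maximum across lags, it could plausibly double, consuming the whole margin. Taking the maximum of overly narrow shuffles doesn't repair this.

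I also worry about alpha. If classifiers pick it up at different phases, they can show directional lags of tens of milliseconds without any replay. Shuffling erases that background too.

So I think the colleague is right, and this peak doesn't yet establish reverse sequences, although it could be real. I would keep the time courses intact and permute state identities, excluding relabellings that reproduce the task's transitions or their reverse, then recompute the maximum absolute group mean across lags. If the 40 ms peak clears that threshold, is consistent across participants and survives control for alpha, I would interpret it as reverse sequential reactivation.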